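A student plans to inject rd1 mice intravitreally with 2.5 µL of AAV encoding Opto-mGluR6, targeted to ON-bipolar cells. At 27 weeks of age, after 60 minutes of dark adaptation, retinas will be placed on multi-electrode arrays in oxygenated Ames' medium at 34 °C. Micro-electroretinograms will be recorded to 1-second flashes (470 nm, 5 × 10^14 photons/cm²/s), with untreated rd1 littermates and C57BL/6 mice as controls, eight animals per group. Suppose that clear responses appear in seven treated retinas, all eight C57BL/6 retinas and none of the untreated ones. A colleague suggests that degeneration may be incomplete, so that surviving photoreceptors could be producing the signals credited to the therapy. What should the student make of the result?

Suppose I credited the therapy and turned out to be wrong. Could surviving photoreceptors be the reason? In rd1 mice, rods are almost entirely gone within the first month, and cones decline over the following months. Some cone cell bodies remain at 27 weeks, but they lack normal outer segments and are very unlikely to generate a clear field response. More directly, the untreated littermates share the mutation, age, dark adaptation and bright flash, and none of eight responded. If residual cones routinely sufficed, I would see them there. The eight responding C57BL/6 retinas show that the preparation and recording work.

What those controls cannot see is something caused by the injection itself. Ocular injury can release trophic factors and delay photoreceptor loss, and 2.5 µL is a substantial volume for a mouse eye. To explain this result, though, that generally local and transient protection would have to preserve functioning photoreceptors to six months of age in seven of eight eyes, in a very aggressive degeneration. I think that is unlikely. A control-vector injection would test it formally, but its absence does not undermine the main reading.

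I also consider signals from melanopsin ganglion cells or a photoelectric artefact at the electrodes, since the flash is bright and blue. Both would be present in untreated retinas too, so neither explains the separation.

The student should take the result as good evidence that Opto-mGluR6 restored light responses in the treated retinas, consistent with its targeting to ON-bipolar cells. Seven of eight versus none of eight gives a two-sided Fisher's exact p of about 0.001, and the single failure could easily reflect poor delivery or transduction. The colleague's concern is well answered by the animals' age and the silent littermates. The finding establishes restored retinal light sensitivity, with useful vision being a separate question.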